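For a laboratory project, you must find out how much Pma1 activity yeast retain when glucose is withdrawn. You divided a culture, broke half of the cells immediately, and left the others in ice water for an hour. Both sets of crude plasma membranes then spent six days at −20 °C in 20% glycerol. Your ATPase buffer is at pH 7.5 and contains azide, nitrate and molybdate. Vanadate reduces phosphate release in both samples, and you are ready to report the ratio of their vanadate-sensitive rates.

**1. Does this ratio tell you how much Pma1 activity remains?**

No. Glucose withdrawal lowers the activity by around 80%, and frozen storage costs roughly half of what is left, sometimes more, even with glycerol. Your starved sample may therefore contain no measurable Pma1 activity. Its response to vanadate can come entirely from oligomycin-sensitive ATPases that keep working in azide, nitrate and molybdate. Counting them as Pma1 makes an undetectable pump appear active.

**2. How should you repeat the measurement?**

Above all, assay the membranes on the day you prepare them. Starvation is your variable, so you cannot afford a second loss. The fresh, unstarved half serves as the positive control. Reserve portions for protein assays and gels before anything is frozen.

Give each sample replicate wells with no inhibitor, with 400 µM vanadate and with 40 µM oligomycin. Calling these rates T, V and O, calculate Pma1 activity as (T − V) − (T − O). Check the genotype first, because an oligomycin-resistant transporter variant invalidates the correction.

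Predict the signal from nmol phosphate = specific activity × mg protein × minutes. With 10 µg for 60 minutes at 30 °C, allow for roughly 80 nmol from Pma1 in fresh unstarved membranes and 10–15 nmol in fresh starved ones. Prepare standards from 0 to 100 nmol, including several below 10.

**3. Can the stored membranes still be used?**

Pilot them beside a fresh, unstarved control. The starved sample may yield only a couple of nanomoles from Pma1 against about 10 from background. If its corrected rate falls within replicate scatter, record it as undetectable and make new membranes. Incubating longer raises the background too.

An undetectable rate does not prove complete inactivation. The expected losses also come from a single strain lineage, so compare fresh and thawed portions of one of your own preparations.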